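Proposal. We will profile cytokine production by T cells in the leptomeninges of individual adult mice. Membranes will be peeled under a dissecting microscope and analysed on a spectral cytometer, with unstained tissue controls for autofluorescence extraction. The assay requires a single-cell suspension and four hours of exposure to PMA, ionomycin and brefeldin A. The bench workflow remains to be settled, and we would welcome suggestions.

Review. Autofluorescence is the customary objection, but your unstained controls provide for it. My concern is that the workflow contains a disruptive preparatory step as well as a test that needs healthy cells. Living material responds to what we do in readying it, and can lose the very activity we hoped to record. Heavy doses of ribosome-stalling drugs, given to preserve protein associations, can instead diminish them, probably because the cell reacts by halting translation initiation.

Your disruptive step is making the suspension. If it comes first, as is conventional, stressed T cells may die during stimulation. With so few per animal, you would have low counts, noisy frequencies and perhaps a profile of only the hardiest subsets.

For mouse dura, stimulating the tissue whole and digesting afterwards is reported to keep substantially more cells alive. This comes from one laboratory, the stress explanation is untested, and leptomeninges may differ, so please budget for a comparison of both orders. In one arm, submerge intact membranes in RPMI with 10% serum, 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A for four hours at 37°C. Then digest for 30 minutes in 2.5 mg/mL collagenase D and 125 µg/mL DNase I. In the other, digest first, with identical reagents. Choose on viability, absolute live CD4+ counts and signal above intact tissue given brefeldin A alone.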